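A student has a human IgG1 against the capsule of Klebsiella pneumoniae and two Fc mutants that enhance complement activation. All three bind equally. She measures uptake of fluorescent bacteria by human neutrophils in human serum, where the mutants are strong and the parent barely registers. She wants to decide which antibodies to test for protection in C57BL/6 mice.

**1. Can she dismiss the parent?**
No. It may drive uptake with mouse complement and protect mice, so human serum alone can exaggerate the mutants' advantage.

**2. What should she run?**
She should titrate all three with human neutrophils in 2.5% C57BL/6 serum, alongside human serum, giving each serum its own heat-inactivated control (56°C, 30 minutes). The mouse curves should guide her choice.

**3. Is a smaller advantage certain?**
No. The evidence comes from one pneumococcal antibody family, so she should also test the parent in mice, at the mutant's dose and threefold higher.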